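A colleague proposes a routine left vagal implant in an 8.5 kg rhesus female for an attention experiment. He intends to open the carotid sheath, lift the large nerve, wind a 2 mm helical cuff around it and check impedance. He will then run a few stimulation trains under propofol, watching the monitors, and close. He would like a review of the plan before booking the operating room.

Add a step to trace and separate the sympathetic trunk before winding on the cuff. In the left rhesus neck it generally lies against the vagus and sometimes merges with it, so he could lift and enclose both, and impedance would not tell him. On limited evidence, enclosing both can apparently increase heart rate. He should open the nerves' shared sheath only if they are merged. Under propofol, 30-second trains should slow breathing from about 1 mA with little effect on pulse. Approve the revised plan, requiring cuff inspection, reseating and retesting if heart rate goes up.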